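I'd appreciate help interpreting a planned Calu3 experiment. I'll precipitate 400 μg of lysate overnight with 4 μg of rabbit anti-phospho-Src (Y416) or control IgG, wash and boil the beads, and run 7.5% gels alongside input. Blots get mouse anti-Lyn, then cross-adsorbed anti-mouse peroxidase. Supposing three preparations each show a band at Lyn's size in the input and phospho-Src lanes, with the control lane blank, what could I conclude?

Antibodies to phospho-Src Y416 recognise an activation-loop sequence conserved across the Src family, including the site around Y397 in Lyn. The precipitation therefore collects activated family members, and the Lyn blot identifies one of them.

Lyn runs at about 53 and 56 kDa, close to the rabbit heavy chain, so could the band be antibody? Your cross-adsorbed anti-mouse secondary should barely detect rabbit IgG, and the control lane contains the same 4 μg yet is blank. That blank also argues against Lyn sticking to beads or IgG generally, while the matching input band comes from lysate with no added antibody. Neither artefact is a credible explanation here.

You could conclude that Lyn is specifically and reproducibly recovered in the phospho-Src-family fraction. This is good evidence that Calu3 cells contain Lyn phosphorylated on its activation loop, the mark of the active kinase. Because the antibody can capture phospho-Lyn directly, the result needs no Src–Lyn complex to explain it, and you can report Lyn as one of the activated Src family kinases in these cells.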